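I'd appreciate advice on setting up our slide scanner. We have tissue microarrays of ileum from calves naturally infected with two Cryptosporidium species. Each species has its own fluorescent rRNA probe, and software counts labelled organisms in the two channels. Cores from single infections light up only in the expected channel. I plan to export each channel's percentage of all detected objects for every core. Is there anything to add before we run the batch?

Add a genus-wide probe for every core. Your export leaves out any organism that neither species probe reveals, so it will total 100% however many are missed. Your controls show that the probes bind the right targets, but they do not show complete detection in mixed infections.

First, cut consecutive thin sections for the species pair, the genus probe, and haematoxylin and eosin. Do this for all arrays, because losses can appear in some specimens and not others.

Second, include several single infections of each species. Divide each one's species-probe density by its genus-probe density to estimate relative sensitivity.

Third, align the images and count per unit area in matching epithelium, using the histology to exclude debris. Export the species densities, A and B, and the genus density, G. Scan repeated genus sections to measure ordinary variation between levels.

Fourth, have the software report A/G, B/G and an unassigned column, 1 − (A + B)/G. This comparison decides what you can say about each core. If A + B and G agree within ordinary variation, your planned percentage is reasonable. If the sum is clearly too high, look for cross-hybridization or faint genus staining. If it is too low, report the first species as lying between A/G and 1 − B/G, before sampling error.

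Suppose G were 200, A were 70 and B were 30. Your export would say 70%, although anything from 35% to 85% would fit. Declare a majority only when the lower figure is clearly above half.

Finally, leave the unassigned organisms undivided. Correcting densities by control sensitivities is justified only when those are stable across specimens and the corrected sum agrees with G. Failing that, retain the intervals and consider targeting another rRNA region.

This calculation has not been formally validated, so examine its behaviour on your controls. It assumes no third species and equal genus-probe detection of both.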